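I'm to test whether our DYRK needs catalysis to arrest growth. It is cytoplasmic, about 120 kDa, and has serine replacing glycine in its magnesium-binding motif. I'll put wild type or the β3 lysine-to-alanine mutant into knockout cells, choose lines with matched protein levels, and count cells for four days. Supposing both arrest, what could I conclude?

Unequal expression is the obvious objection, but the lines will be matched. What bothers me is treating one altered residue as complete loss of function. Something nominally off may still do enough to produce the outcome. In mouse mammary tracing, a drug-dependent label can appear during pregnancy without any drug, probably through promoter leak.

With that unusual motif, my mutant could be leaky too, and I'd wrongly call the arrest independent of catalysis.

So I couldn't conclude that yet. In at least one divergent DYRK, this mutant retains roughly half its activity. It is also strongly dominant negative where far weaker mutants aren't, so dominance offers no shortcut. I'll purify lysine, activation-loop and catalytic-aspartate mutants and assay equal amounts under linear conditions against wild type and a mock preparation. Then I'll attempt rescue with one that measures near background, checking viability so that toxicity can't pass for arrest.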